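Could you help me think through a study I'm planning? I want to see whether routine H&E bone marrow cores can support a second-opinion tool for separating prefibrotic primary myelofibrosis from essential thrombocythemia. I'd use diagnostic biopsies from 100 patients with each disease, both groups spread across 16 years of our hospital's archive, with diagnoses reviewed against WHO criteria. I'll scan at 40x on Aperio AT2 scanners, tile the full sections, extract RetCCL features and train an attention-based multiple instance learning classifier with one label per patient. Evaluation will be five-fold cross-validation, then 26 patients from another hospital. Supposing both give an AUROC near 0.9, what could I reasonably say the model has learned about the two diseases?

With one label per patient, the model could use clot, cortical bone or preparation artefacts. A 15 × 2 mm core yields roughly 2,000 tiles of 128 µm, perhaps a quarter dominated by such material, and attention can fix on just a few. But a shortcut reaching 0.9 would have to rank nine in ten patient pairs correctly at both hospitals. Both diseases span your archive and share a biopsy procedure, so fading and handling should barely track diagnosis. Real differences in marrow, by contrast, extend across hundreds of tiles. A shortcut is unlikely to dominate.

The greater risk is overstating which marrow features matter. Megakaryocytes occupy roughly a few percent of the marrow area, whereas cellularity and fat can differ by tens of percentage points. Those broad differences could supply much of the score without the model recognising nuclear atypia.

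You could reasonably say that it has learned H&E morphology, most likely in the marrow itself, that separates the WHO-reviewed diagnoses, with preliminary evidence of transfer from 26 external patients. That supports developing a second-opinion tool. Before naming particular features, review the high-attention tiles and compare performance with a simple model using cellularity and age.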